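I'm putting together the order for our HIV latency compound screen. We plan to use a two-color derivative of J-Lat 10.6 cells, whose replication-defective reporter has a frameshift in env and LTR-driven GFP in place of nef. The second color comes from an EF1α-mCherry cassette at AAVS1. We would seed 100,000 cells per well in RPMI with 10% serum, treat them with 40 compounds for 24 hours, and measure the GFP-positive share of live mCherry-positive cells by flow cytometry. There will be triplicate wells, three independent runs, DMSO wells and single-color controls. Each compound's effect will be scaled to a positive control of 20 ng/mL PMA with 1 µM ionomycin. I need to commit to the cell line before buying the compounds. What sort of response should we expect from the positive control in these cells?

The clone matters a good deal here, because J-Lat lines differ widely in how readily their proviruses reactivate. Clone 10.6 is among the most responsive, with a low resting background. PMA activates NF-κB and AP-1 through protein kinase C, ionomycin adds NFAT activation through calcium, and Tat then amplifies transcription from the LTR. Your doses should drive that loop strongly, and 24 hours is enough for GFP to accumulate.

The reporter's defects should not weaken the response. The env frameshift prevents spreading infection, and replacing nef supplies the readout, but neither removes Tat or its target in the LTR. The mCherry cassette sits at a separate locus, so I would not expect it to interfere directly. Its brightness may shift with stimulation, but EF1α expression should remain strong enough for gating, and your single-color controls cover the modest spectral overlap.

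PMA with ionomycin can cause clumping and some death in Jurkat cells, so expect fewer usable events than in DMSO. With 100,000 cells per well and a live gate, you should still have plenty. The main uncertainty is that a derivative can differ from its parent through subcloning or passage. That makes me less sure of the exact percentage, although scaling to the positive control within each run accommodates a moderate shift. Some cells will probably stay dark even under strong stimulation, so a scaled value of 100 percent will mean matching the control rather than reactivating every provirus.

I would expect a clearly separated GFP-positive majority, roughly 60 to 90 percent of live mCherry-positive cells, against a few percent or less in DMSO. I am confident of a large response and moderately sure of that range. It should give you ample room to distinguish weak compounds from strong ones, so I would commit to this line and place the order.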